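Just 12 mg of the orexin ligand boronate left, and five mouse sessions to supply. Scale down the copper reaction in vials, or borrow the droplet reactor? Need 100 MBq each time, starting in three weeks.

I'd scale down in vials, since 100 MBq is modest and three weeks is tight for learning new hardware.

1. Reserve five dry 1.3 mg portions and one spare, leaving about 4 mg for three trials.
2. Dry the fluoride as [18F]TBAF with minimal base, add 1.5 to 2 equivalents of Cu(OTf)2(py)4 in solution, stir for five minutes at room temperature, and add the boronate last. Giving copper time with the fluoride can raise conversion when precursor is scarce, though your trials must confirm the yield at this scale. Use 200 to 300 µL of 2:1 DMA/n-butanol at 110 to 120 °C for 15 minutes under air.
3. Start with 2 to 3 GBq, so a 5% uncorrected yield suffices. Take one trial through formulation and check molar activity, since injected mass matters in mice.

Book the droplet reactor as a fallback, and switch if two trials in week one fall short. It typically needs only 0.1 to 0.3 mg per run, and would be my first choice if an experienced operator comes with it.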